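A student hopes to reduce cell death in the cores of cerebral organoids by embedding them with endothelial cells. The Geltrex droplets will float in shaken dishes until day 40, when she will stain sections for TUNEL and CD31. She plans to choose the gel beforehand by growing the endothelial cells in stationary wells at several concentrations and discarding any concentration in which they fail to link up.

**1. Which useful condition will her rule discard?**

It will discard 80% Geltrex. The cells barely link up in it alone, yet organoids embedded with them develop surface networks. If breakdown of the gel is what carries cells onto the tissue, a well without tissue could not reveal that benefit.

**2. Why not use softer gel anyway?**

Branching on organoids is generally greater at 60%, but the droplets break easily during collection and shaking. Stationary wells hide that cost.

**3. What should she do?**

On day 8, she should embed each organoid in 20 µL of cold Geltrex plus 5 µL containing 50,000 cells, and set it for 30 minutes at 37°C. She should feed with 1:7 endothelial to organoid medium containing 50 ng/mL VEGF, shaking at about 85 rpm from day 11. This whole recipe reduces cell death relative to standard culture, so isolating the cells' contribution requires controls in the same gel and medium without them. She should begin at 80%, softening only if weaker droplets withstand her handling and improve the organoids' networks.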